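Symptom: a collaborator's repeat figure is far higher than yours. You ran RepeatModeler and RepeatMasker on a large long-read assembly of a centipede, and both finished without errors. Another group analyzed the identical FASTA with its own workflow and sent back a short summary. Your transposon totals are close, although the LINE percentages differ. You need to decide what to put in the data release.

Likely cause: your workflow seeks interspersed families and short tandem units, so long satellite arrays may have gone uncounted.

Fix: turn interspersed hits into Ns in a duplicate FASTA and search it with standalone Tandem Repeats Finder. Pool those hits with RepeatMasker's, merge overlaps, and divide the covered bases by assembly length. The increase shows how much of the gap arrays explain. Softmask the untouched assembly with the pooled intervals too. Publish LINE content as a range, because class assignments depend on the pipeline even where transposon totals agree.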